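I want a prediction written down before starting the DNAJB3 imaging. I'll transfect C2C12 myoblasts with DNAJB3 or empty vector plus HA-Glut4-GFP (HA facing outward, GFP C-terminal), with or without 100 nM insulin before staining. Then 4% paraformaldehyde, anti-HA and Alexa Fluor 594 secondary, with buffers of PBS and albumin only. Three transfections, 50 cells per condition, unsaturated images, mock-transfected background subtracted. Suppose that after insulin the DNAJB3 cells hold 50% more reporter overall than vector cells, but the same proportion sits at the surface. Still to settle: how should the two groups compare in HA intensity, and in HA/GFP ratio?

With no detergent in the buffers, anti-HA should label essentially only surface reporter, while GFP reports the total. Paraformaldehyde can make some membranes slightly leaky, but both groups get the same fixation, and minor internal staining would scale with total reporter too, leaving the comparison intact.

Surface signal is the total multiplied by the surface fraction. The total rises 1.5-fold and the fraction is unchanged, so dividing by GFP cancels the increase.

After insulin, DNAJB3 cells should therefore show about 50% higher HA intensity than vector cells and the same HA/GFP ratio, reflecting more reporter with no greater proportion at the surface.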